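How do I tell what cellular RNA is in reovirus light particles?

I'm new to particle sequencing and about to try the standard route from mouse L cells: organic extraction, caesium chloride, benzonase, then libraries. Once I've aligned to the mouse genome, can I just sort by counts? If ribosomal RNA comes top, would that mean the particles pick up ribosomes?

**Best answer:** Sorting by counts assumes that only encapsidated RNA gets through the prep, and that is false here. Run it on uninfected cells and you still get mouse reads from the spot where light particles would band. So no, rRNA coming top wouldn't demonstrate ribosome capture.

Make that uninfected sample your baseline, with the same cell number, handling and gradient position, and test replicates for enrichment in edgeR. You may lose RNAs that get swept in nonspecifically. Accept that trade, and chase the transcripts that clearly beat the baseline.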